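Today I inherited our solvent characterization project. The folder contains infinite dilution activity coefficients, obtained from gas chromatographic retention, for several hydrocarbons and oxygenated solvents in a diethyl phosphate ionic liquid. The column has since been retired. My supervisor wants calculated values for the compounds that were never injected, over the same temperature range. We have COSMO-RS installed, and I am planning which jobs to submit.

In diethyl phosphate liquids, each COSMO-RS level carries its own bias, and that bias depends on the solute family. I therefore cannot simply submit everything at the highest level. BP-TZVPD-FINE suits alcohols, ketones and ethers best, but inflates alkane values by around an order of magnitude. Hydrocarbons are usually best served by the cheapest option, BP-SVP-AM1, which underestimates them less than BP-TZVP does.

Experience elsewhere is mixed, and the support is limited to pyrrolidinium and morpholinium salts, so my first jobs will test this on the compounds already measured. I will run all three levels with matching solute and ion files, using AM1 geometries and BP/SVP COSMO single points for the cheapest. With separately entered ions, I must divide γ∞ by two unless the program already converts it.

Next I will take the mean and root mean square of ln(predicted/measured) for each family. The level with the lowest root mean square fills that family's gaps. I will retain the measured entries, check temperature slopes separately, and flag predictions as possibly off by twofold.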